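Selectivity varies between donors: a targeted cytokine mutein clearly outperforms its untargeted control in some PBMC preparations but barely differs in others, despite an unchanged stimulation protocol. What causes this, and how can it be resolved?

Most likely, your donors differ in target expression. The mutein depends on that anchor, so fewer positive cells or fewer copies per cell shrink its advantage. Compare absolute EC50s to see which curve moves in the poorly selective preparations.

1. If the targeted protein loses potency, suspect low target density. Measure it with calibration beads on the assay day, and gate responses by expression using a noncompeting antibody. For inducible targets, time the assay by expression, since donors activate at different rates.

2. If the untargeted control gains potency, suspect higher cytokine receptor levels, which make anchoring less necessary. Stain the receptor chains and compare matched subsets, since memory, regulatory and NK cell proportions vary.

3. If both weaken along with wild-type cytokine, suspect cell handling. Standardize time to freezing, aim for over 85% viability, and rest cells consistently after thawing.

The quickest test is to run two good and two poor donors together, titrating all three proteins in a 15 to 30 minute phospho-STAT assay. Check beforehand that your target stain survives fixation and permeabilization. If selectivity converges at matched target density, you have your explanation, and can report it against expression rather than excluding donors.

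If differences persist, repeat on purified cells and check fusion binding directly. Bank a good donor as a reference for future runs.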